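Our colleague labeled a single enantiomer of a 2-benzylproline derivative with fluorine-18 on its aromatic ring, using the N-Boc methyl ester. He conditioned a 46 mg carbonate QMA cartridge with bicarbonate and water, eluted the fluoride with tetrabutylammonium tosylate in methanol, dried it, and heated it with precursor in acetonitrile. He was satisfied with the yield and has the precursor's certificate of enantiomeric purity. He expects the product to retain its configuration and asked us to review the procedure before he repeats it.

The benzyl group sits on carbon 2 of proline, so the alpha carbon is fully substituted and bears no hydrogen. That carbon is the only stereocenter, and labeling takes place away from it. His expectation is sound.

Heated fluoride threatens configuration when base can remove a proton from the stereocenter to form a planar enolate. An ordinary N-Boc amino acid methyl ester can become almost racemic that way. Tosylate offers little protection because it displaces basic anions from the cartridge, and bicarbonate conditioning gives a more basic eluate than water alone. Such compounds are better labeled as N-trityl tert-butyl esters. His compound lacks the proton that starts the process, so making a new precursor would bring no stereochemical benefit.

He can repeat the run in the usual way:

1. Condition the cartridge with bicarbonate followed by water, as before, since this already gives him an adequate yield.
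2. Load the aqueous fluoride, then pass 0.5 mL of anhydrous methanol through the cartridge to clear residual water.
3. Release the activity with 4 mg of tetrabutylammonium tosylate dissolved in 0.5 mL of methanol.
4. Dry the eluate for 5 minutes at 60 °C under reduced pressure and argon.
5. Add the same N-Boc methyl ester in 0.5 mL of anhydrous acetonitrile and use his established heating conditions. A reasonable default is 85 °C for 5 minutes.
6. Cool and purify the product, confirm its identity against the nonradioactive reference by HPLC, and record yield and radiochemical purity.
7. File the precursor certificate with the batch record and complete the laboratory's normal release tests.

The product should have the same enantiomeric purity as the starting material. We recommend that he go ahead without changes.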